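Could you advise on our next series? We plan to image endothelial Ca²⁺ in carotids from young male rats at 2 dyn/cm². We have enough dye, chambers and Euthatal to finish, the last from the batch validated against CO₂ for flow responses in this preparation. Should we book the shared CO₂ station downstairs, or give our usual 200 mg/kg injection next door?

Your second option rests a sensitive measurement on one commercial product. That can mislead, because supposedly equivalent products differ in ways their specifications miss, and the difference gets attributed to the tissue. With pentobarbital, the Pentoject formulation leaves carotid endothelium almost unresponsive to flow even after washing, although acetylcholine still works. That is why I normally suggest CO₂.

The risk arises when nobody knows what the bottle in hand does to the flow response. You do know. Euthatal at that dose preserves it in these animals, and your own batch is validated on the very response you will measure, with enough to last the series.

Give your usual injection next door, confirm death by your approved method, and image as planned.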